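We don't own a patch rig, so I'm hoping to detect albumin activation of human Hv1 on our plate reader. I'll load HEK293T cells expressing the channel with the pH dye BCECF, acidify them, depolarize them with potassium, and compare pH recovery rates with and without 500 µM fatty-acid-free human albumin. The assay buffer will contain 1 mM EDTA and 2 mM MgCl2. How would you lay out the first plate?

Use that plate to choose your buffer. In patch recordings of human Hv1 in HEK293T cells, the chelator EGTA shifts activation roughly −40 mV and masks albumin, and EDTA shifts activation just as far. If EDTA similarly speeds your baseline recovery, albumin could appear to add nothing.

Set up replicate wells with chelator-free buffer, albumin, 1 mM EDTA, and albumin plus EDTA. Match external pH, free magnesium and the starting acid load. Subtract recovery in identically treated cells lacking Hv1, then compare each albumin group's initial rate with its own buffer control.

If albumin works in EDTA, you can retain that buffer with an EDTA-only baseline. If it works only without EDTA, omit the chelator and follow up with tests of metal removal and binding.

**"Will taking out the EDTA definitely give me a signal?"**

No. Omitting chelator reveals albumin's effect under voltage clamp, but your plate doesn't hold voltage fixed. Run the four groups, and if neither buffer shows a response, check your albumin, solutions and depolarization before running more plates.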